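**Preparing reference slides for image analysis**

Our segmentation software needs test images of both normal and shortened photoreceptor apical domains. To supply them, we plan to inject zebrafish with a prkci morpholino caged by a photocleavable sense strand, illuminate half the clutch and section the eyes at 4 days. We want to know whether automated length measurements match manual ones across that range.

1. Illuminate at about 30 hours post fertilization for 20 minutes or longer, because this cuts the apical fraction by over half. Waiting until 42 hours or beyond yields little shortening, though that observation is only informal.
2. Prepare spare sections, since roughly three quarters of the rods will be lost.
3. Compare against the unlit, injected half, as the cage may leak.
4. Stain unexpectedly normal eyes for PrkCi, because illumination doesn't guarantee depletion.

Build the shortened set from 30-hour exposures with intact layers and enough measurable cells.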